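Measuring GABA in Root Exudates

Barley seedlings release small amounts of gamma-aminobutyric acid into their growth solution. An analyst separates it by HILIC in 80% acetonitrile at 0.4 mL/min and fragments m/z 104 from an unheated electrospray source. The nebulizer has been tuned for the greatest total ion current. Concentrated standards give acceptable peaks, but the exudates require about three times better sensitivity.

Total current is a misleading tuning target here. Faster nebulizing gas and eluent flow can drive an amine almost wholly into its acetonitrile adduct, 41 units higher, extinguishing [M+H]⁺ as overall signal grows. Acquire on-column scans while varying each flow, and record m/z 104 and 145. Declustering may fail to reverse the shift. If 145 dominates despite strong drying, quantify its skeletal fragments against a labeled standard's adduct at fixed settings. The quantification limit may fall severalfold, although evidence across analytes is sparse. Let spiked growth solution decide between the precursors.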